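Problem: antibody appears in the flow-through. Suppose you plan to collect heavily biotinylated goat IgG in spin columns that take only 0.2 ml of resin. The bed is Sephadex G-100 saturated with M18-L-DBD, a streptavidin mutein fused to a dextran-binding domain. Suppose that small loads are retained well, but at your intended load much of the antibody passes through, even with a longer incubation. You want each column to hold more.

Likely cause: the bed has too little ligand. Sephadex saturates at roughly 5 nmol of this tetramer per ml, so applying more fusion will not help, and good orientation need not make up the shortage.

Remedy: start by amine-coupling 1 mg of M18 per ml of Affi-Gel 15. This supplies about three times as many tetramers if coupling is complete. With heavily biotinylated bovine serum albumin, it gives about twice the capacity of saturated fusion resin. That ranking is unproven for IgG, which is larger.

Compare any other candidate by multiplying its density in nmol/ml by the antibodies bound per tetramer, then by 150 kDa, and dividing by 1,000 for a first estimate in mg/ml. Look up the density of commercial streptavidin Sepharose, since it can be as low as the fusion resin's.

Confirm the new resin by overloading a small bed and a ligand-free blank for your normal contact time. Subtract flow-through and wash protein from the input, correct for the blank, and measure the eluate to establish recovery. Set routine loads below the measured capacity.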